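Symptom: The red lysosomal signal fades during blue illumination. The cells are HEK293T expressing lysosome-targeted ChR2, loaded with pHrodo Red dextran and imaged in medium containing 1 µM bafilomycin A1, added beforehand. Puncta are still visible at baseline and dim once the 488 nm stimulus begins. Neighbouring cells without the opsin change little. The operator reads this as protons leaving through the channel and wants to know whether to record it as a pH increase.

**Assessment:** Yes, record it as a pH increase. Reasoning from ChR2's proton conductance goes wrong when V-ATPase is active, because opening the channel then produces net acidification. This medium contains bafilomycin, so the pump is blocked. The remaining proton gradient can simply run down through the channel, and pHrodo dims as acidity is lost. There is no reason to change the opsin.

**Action:** Continue with the normal analysis.

1. Subtract background from each cell's lysosomal signal.
2. Divide by the mean before stimulation to obtain F/F0.
3. Compare the trace with opsin-free cells given the same drug exposure and illumination. This accounts for bleaching and for the slow loss of acidity caused by bafilomycin itself.
4. Use the lowest laser power that gives a clear response, and keep the time since drug addition consistent between dishes.

**Reporting:** Describe the additional dimming as light-evoked alkalinisation under V-ATPase inhibition. Calibrate the dye before quoting pH units, and limit the conclusion to the treated condition you measured.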